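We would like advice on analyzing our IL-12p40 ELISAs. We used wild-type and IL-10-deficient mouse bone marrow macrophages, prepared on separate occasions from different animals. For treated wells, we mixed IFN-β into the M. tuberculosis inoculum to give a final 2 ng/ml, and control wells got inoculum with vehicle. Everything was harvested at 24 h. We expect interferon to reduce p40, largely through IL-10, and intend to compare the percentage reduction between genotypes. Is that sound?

Yes, both the prediction and the analysis fit your experiment. The argument from IL-10 to lower p40 fails when macrophages receive IFN-β some 8–12 h before the bacteria, because p40 can then rise along with IL-10. Your interferon was in the inoculum, so the cells met both together and had no period of pretreatment. You can go ahead without extra schedules.

Within each preparation and genotype, average the replicate wells and divide the treated concentration by the vehicle concentration. The percentage reduction is 100 × (1 − that ratio). Compare the log ratios between genotypes, counting each independent preparation as one replicate, and report the difference with a confidence interval. Proportions are the right scale because cells without IL-10 make more p40 to begin with.

Expect wild-type cells to lose roughly two thirds of their p40 and deficient cells to lose much less. That pattern would support suppression mostly through IL-10, with any remainder reflecting other routes. Describe it as the effect of IFN-β given at infection.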